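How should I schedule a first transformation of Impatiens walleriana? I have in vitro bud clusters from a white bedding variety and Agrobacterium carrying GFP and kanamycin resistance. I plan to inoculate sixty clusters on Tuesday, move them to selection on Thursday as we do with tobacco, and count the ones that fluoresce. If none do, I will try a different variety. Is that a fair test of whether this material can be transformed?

No, because Thursday is too early. These bud clusters show no GFP expression after one or two days with Agrobacterium, while six or seven days gives expression in roughly 30% of them. Your tobacco schedule could make you discard a usable variety.

Co-cultivate for six days before selection. A workable setup is barely damp filter paper without agar, at 24°C in darkness, checked for drying and bacterial overgrowth. Remember that your count will measure expression, which alone does not prove integration. Inoculate on Tuesday as planned, and book the transfer for the following Monday.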